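Seeing unusually large spontaneous signals at a mutant fly's synapse, a hasty reader might decide that each packet of transmitter has grown. More probably, several packets are leaving together. Use that signal as the measure of one packet, and you underestimate how many a nerve impulse releases.

Gene-delivery particles set a similar trap. Purified into ordinary buffer, they can gather into clumps, probably held by surface sugars. A light-scattering instrument reports each clump as one big particle. In both cases, several things have been entered in the books as one.

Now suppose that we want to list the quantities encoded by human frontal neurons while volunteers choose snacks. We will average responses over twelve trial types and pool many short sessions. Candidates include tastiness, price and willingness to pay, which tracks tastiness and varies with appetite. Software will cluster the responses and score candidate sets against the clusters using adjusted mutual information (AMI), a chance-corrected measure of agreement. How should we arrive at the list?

It is tempting to keep the top scorer. But a cluster could be another bundle, holding both tastiness neurons and willingness-to-pay neurons, with changing appetite blurring the boundary. In monkey recordings the top score tends to select too few variables, probably partly through such merging. In people we can only suspect it, but a real signal could be declared absent.

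Treat the winning count as conservative, and choose the list's length separately from its contents. Use regression, adding variables while each explains at least another 5% of responses, then take AMI's best set of that length. Finally, run the procedure on simulated neurons with known variables and matching correlations, noise and session variability. That should reveal whether the top score leaves any out.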